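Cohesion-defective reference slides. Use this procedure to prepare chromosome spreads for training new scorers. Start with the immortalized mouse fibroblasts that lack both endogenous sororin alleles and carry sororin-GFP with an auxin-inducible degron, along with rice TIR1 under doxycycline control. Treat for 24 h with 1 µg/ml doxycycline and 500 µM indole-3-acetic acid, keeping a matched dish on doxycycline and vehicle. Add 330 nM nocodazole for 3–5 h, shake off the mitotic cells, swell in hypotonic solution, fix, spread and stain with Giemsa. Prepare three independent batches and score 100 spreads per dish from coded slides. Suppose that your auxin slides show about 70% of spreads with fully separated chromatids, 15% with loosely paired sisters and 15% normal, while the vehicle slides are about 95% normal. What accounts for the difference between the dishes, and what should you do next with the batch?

A Giemsa spread reports whether sister chromatids remain physically joined through swelling, fixation and spreading. It does not measure sororin directly, so other causes of separation deserve consideration. Harsh hypotonic treatment or prolonged arrest can loosen sisters, but the vehicle dish shares the doxycycline, nocodazole and handling and is 95% normal. Nocodazole also prevents ordinary anaphase from supplying separated chromatids. If depletion had no effect, both dishes should look like that control. Cells depleted for 24 h may accumulate in mitosis before nocodazole is added, enriching the shake-off for severe cases, but that arrest is itself a consequence of defective cohesion and does not spoil a teaching slide.

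Incomplete degradation could leave enough sororin to hold sisters together and conceal the defect. To undermine this batch, however, it would have to leave most spreads looking normal, whereas 85% are abnormal and 70% are fully separated. Residual protein may contribute to the loose and normal classes, but it has clearly not masked the phenotype.

The difference is therefore best explained by sororin depletion. Doxycycline induces TIR1, auxin directs it to trigger destruction of the only sororin available, and WAPL then releases the cohesin holding the sisters together. Once the three preparations agree on decoding, accept the batch. Mount and archive the auxin slides with their matched vehicle controls, record the treatment and reference scores, mark clear examples of all three classes, and issue coded slides to trainees. The percentages describe this preparation and need not equal those of a complete null.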